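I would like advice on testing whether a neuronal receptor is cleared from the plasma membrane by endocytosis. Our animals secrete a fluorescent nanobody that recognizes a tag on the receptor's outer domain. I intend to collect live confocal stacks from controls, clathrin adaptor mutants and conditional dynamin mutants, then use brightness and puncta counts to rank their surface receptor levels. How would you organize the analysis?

Treat that fluorescence as a record of surface exposure, past as well as present. For DMA-1 in worm PVD neurons, such a reporter gets fainter without AP-2. The likeliest reason is loss of a dominant internal pool, but the mutants might instead make or deliver less receptor or nanobody. Whether your receptor behaves similarly needs checking.

Puncta that vanish under dynamin inhibition are plausibly endocytic, and those that stay may be too.

Base your ranking on a separate assay: label intact, accessible cells lacking the secreted nanobody at 4°C, wash them, and measure without warming.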